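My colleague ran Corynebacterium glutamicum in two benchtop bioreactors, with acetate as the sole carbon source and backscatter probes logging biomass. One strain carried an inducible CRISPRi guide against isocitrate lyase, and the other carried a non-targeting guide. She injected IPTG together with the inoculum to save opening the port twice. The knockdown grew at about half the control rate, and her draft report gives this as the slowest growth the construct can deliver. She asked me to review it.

The run does not yet establish that limit. Growth on acetate requires isocitrate lyase, and repression began while the cells were still adapting. This may favor the least repressed cells, which then populate the vessel. Stirring and pH control would do nothing to prevent that.

I recommend another batch, started from washed, uninduced exponential cells. Convert backscatter to background-corrected biomass, watch its logarithm, and inject the same IPTG dose as soon as the trace rises in a straight line. Biomass must still be below an eighth of its expected plateau, since the enzyme already present takes about three doublings to thin out, and longer if it is very stable.

Fit short moving windows and report the lowest slope after injection. Compare it with the slope before injection and with the identically induced control at equal biomass, to exclude acetate depletion.

The minimum could approach half that obtained with immediate induction. That expectation comes from limited evidence in another organism, and the mechanism is unproven, so she should run her original schedule alongside it.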